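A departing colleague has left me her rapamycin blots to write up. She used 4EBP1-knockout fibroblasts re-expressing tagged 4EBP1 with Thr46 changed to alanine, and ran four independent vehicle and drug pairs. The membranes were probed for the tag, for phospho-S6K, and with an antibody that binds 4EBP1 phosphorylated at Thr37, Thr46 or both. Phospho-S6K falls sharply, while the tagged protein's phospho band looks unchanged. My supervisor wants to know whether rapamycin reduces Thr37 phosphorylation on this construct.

Most people would start by dividing the phospho band by the tag band and comparing treatments. Is there any reason I shouldn't?

With wild-type protein I would hesitate, since a molecule could shed one of its two phosphates and remain visible to this antibody. I would then need peptide capture and mass spectrometry to follow each form. But this construct has alanine at position 46, which cannot be phosphorylated. The antibody has just one site to report, and a molecule that loses its Thr37 phosphate drops out of the band. The Western is adequate.

I'll confirm that the exposures are in the linear range, subtract background, and calculate phospho/tag for each lane. Then I'll take rapamycin/vehicle within each pair and report the geometric mean with its confidence interval. The S6K result shows that the drug reached its pathway.

If the interval sits tightly around one, I'll write that Thr37 phosphorylation on this mutant was insensitive to rapamycin under these conditions, without extending the claim to wild-type 4EBP1.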